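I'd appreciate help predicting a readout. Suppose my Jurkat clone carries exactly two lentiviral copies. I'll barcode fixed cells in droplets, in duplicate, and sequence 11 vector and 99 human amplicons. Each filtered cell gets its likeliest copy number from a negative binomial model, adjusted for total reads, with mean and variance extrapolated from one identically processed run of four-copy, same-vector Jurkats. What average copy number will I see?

The detail that stands out is that one four-copy run sets the scale for every call. Any error in its vector signal per copy is inherited by both of your duplicates, so their agreement would not reveal it. The question is how large that error could be.

Your reference has the same vector, cell background and processing, so primer efficiencies and the human baseline should be closely matched. Its mean is estimated from many cells across 11 vector amplicons, which leaves little sampling error, and going from four copies to two is a short extrapolation for a signal that is roughly proportional to template. To move the typical cell's call to one or three, the scale would have to be off by roughly 25% or more. Nothing you describe suggests a mismatch that large.

There is a slight nonlinearity if total reads include vector reads. With equally efficient amplicons and a roughly diploid baseline, vector makes up about 18% of reads at four copies and 10% at two. Simple proportional scaling would then put your cells near 2.2, which still gives an integer call of two.

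You should see an average of about two copies per cell in both duplicates. Two will be the most common call, with some cells assigned one or three because of amplification noise, so the mean may miss 2.0 by a couple of tenths.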